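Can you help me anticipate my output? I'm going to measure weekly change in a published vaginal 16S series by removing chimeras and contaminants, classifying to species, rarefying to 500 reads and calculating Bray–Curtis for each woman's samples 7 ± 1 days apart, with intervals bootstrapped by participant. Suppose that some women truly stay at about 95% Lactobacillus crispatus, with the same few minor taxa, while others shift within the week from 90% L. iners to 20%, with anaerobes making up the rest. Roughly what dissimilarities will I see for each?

With equal read totals, Bray–Curtis is one minus the sum, across taxa, of the smaller of the two relative abundances. It is therefore driven by abundant taxa, and each rare taxon can contribute no more than its small share.

Could keeping only 500 reads distort that? At this depth, a taxon at 95% has a sampling standard deviation of about one percentage point, and one at 20% has about two. Taxa near 0.1% will often disappear, but they carry almost no weight. In these simple communities, rarefaction adds a floor of a few hundredths, far below the change you are describing.

For the stable L. crispatus women, expect roughly 0.01 to 0.04, typically about 0.02. Their true dissimilarity is near zero, so those small values will mostly reflect sampling.

For the women who shift, L. iners contributes 0.20 to the shared abundance. If the original 10% of other taxa persists among the later anaerobes, the total shared is 0.30 and the dissimilarity is 0.70. If those taxa are completely replaced, it is 0.80. Expect roughly 0.7 to 0.8, with sampling moving an individual pair by about 0.02 to 0.05.

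The two patterns will separate clearly, with stable pairs clustered just above zero and transition weeks near three quarters. Your overall mean and its bootstrap interval will depend mainly on how often transitions occur and how they are distributed among women.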